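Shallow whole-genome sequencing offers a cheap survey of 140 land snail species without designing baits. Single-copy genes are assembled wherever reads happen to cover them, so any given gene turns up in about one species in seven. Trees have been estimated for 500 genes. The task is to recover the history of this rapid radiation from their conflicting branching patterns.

Suppose each species misses each gene independently with probability m. Among G genes, a given quartet of species then appears about G(1 − m)⁴ times. For 500 genes, that is roughly 13 appearances at m = 0.6, but fewer than one at m = 0.8. Chance coverage thus creates the same scattered sparsity as failed capture.

Hybrid weighted ASTRAL works by discounting unreliable quartets, and outperforms ASTRAL-III for m between 0.2 and 0.6. Around 0.8, the order can flip. The arithmetic shows how quickly information thins, but does not prove why the flip occurs. The programs also search differently, and the threshold is only loosely established.

It follows that you should first estimate m as 1 − (mean tips per gene / total species), here about 0.86. Next, verify that recovery ignores ancestry, since clade-bound genes would favor support-weighted ASTRID. Then analyze the snails with Asteroid, unweighted ASTER and ASTRAL-III, recording any conflicts. Should m exceed 0.9, ASTRAL-III may fail too, so supply Asteroid's splits to its search. Test the ranking by simulating genes under your observed coverage.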